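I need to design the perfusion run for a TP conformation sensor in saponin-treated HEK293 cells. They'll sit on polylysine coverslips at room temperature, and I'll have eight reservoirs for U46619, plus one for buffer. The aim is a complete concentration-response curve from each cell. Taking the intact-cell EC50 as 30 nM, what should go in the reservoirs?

That 30 nM describes cells with sealed membranes, and mine will be perforated. Having no amplification in a readout doesn't make its midpoint portable, since binding itself may change with the state of the sample.

Prostanoid receptors can lose affinity once cells are opened, even with buffers matched. No one has explained it, and the evidence across labs is mixed, so I'll have to look for myself. If it happens, a series centred on 30 nM could stop short and give me a false maximum.

I'll budget for an EC50 five to ten times higher, around 150 to 300 nM, and for 10 to 30 times if we move on to fragments. The reservoirs get 0.01, 0.03, 0.1, 0.3, 1, 3, 10 and 30 µM. I'll alternate permeabilized and intact coverslips, confirm that the last doses add almost nothing, and label each EC50 with its preparation.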